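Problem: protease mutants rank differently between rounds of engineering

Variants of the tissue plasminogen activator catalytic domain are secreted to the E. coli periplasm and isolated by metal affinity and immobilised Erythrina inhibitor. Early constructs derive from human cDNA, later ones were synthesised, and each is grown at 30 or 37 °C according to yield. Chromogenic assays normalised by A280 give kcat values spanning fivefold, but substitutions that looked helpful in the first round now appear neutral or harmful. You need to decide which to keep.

Likely explanation: The panel mixes gene versions and expression temperatures. Together these can make one disulphide-rich protein look several times faster or slower. The inhibitor column is easily mistaken for a safeguard, but it selects for binding, and any sluggish molecules it collects are counted as enzyme.

Essential corrections:

1. Align the DNA sequences. Remake every construct that differs from the parent anywhere outside its intended mutations.
2. Select a single temperature by purifying the parent from both and measuring rate per unit protein. Disregard yield, as more soluble material often comes with lower turnover. Native codons at 30 °C are a sensible first try, though no combination is best for every variant.
3. Fix that temperature, the strain, the induction and both columns for the entire panel. Compensate for low expression only by enlarging the culture.

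Verification:

4. Grow and purify each variant more than once. Treat differences within the batch-to-batch range as unresolved, however precise each fit looks.
5. Where feasible, use a burst titrant such as 4-methylumbelliferyl p-guanidinobenzoate. Tabulate Vmax/[active sites] as kcat and [active sites]/[total enzyme] as the active fraction.
6. For curves that peak and decline, apply v = Vmax/(1 + Km/[S] + [S]/Ki). Rank chiefly by kcat/Km whenever Km nears Ki or the upper end of the substrate series. That ratio tends to be less sensitive to expression history, but may still move two- or threefold.
7. Re-express each promising variant alongside the parent under a second shared condition. Keep the substitution if its relative advantage remains.

If remaking is impossible: List the values as apparent constants with their gene version and temperature, and state that these factors are confounded with the mutations. Do not rescale one round to another.

Certainty: The underlying evidence is confined to one enzyme and lacks replicate preparations. Faulty folding is plausible but unproven, and fitting uncertainty may contribute. Steps 2, 4 and 5 let you check locally.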